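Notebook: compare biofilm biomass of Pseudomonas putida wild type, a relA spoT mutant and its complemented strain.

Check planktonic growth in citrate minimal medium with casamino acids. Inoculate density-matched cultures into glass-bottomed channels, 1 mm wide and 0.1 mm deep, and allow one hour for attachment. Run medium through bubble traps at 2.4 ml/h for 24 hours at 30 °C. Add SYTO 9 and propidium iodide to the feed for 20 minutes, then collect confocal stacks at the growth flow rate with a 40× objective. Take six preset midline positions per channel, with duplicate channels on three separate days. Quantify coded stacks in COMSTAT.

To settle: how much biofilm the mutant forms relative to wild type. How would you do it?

COMSTAT measures the volume of fluorescent material still attached when the stack is taken. A difference between strains could therefore reflect formation, loss before imaging, or unequal staining.

Loss deserves particular attention because P. putida biofilms can disperse within minutes of carbon starvation, a response that depends on the stringent response. If flow stopped for staining, the wild type could leave while the relA spoT mutant stayed, creating an apparent excess of mutant biofilm. Here the dyes arrive in the feed and imaging continues at the growth flow rate, so that trigger is absent. The channel holds 0.1 µl per millimetre of length and receives 40 µl per minute, so a channel a few centimetres long is refreshed every few seconds, making bulk depletion unlikely.

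Shear could remove weakly attached cells. A rough estimate gives a wall shear rate of 400 per second, or about 0.3 Pa, which established biofilms can generally tolerate. It also stays the same between growth and measurement, so imaging adds no new mechanical challenge. Bubble traps address the more abrupt source of stripping.

The mutant might instead form little biofilm simply because it grows poorly. Casamino acids should relieve the amino acid requirements typical of cells lacking ppGpp, the planktonic check would reveal a remaining defect, and complementation ties any difference to the deleted genes.

Staining could hide cells because propidium iodide displaces SYTO 9 where membranes are damaged, but those cells then appear in the red channel and remain measurable. Extracellular DNA may contribute some signal, though it is legitimately part of a biofilm. Continuous dye delivery and the shallow channel limit problems with penetration and optical depth.

The experiment should go ahead as planned. The risk of a seriously misleading comparison seems low, and there is good reason to trust it as a measure of relative attached biomass at 24 hours under these flow conditions.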